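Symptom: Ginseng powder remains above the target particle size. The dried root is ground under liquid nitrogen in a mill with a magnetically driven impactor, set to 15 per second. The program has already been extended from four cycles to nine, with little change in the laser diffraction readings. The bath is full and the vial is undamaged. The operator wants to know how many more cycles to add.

Every run used 15 per second, so the stall may belong to that setting. These mills can grind best at a moderate rate, reaching roughly half the diameter obtained at full speed. Further cycles are unlikely to help and may coarsen the powder. Incomplete impactor strokes and clumping of fines are possible causes, though neither is established.

To correct the problem, lower the rate first. Grind equal, fresh loads at 8, 10, 12 and 15 per second. Give each a 5-minute precool and four 3-minute cycles, with 1-minute cooling pauses.

For each powder, calculate D[3,2] = 1/Σ(vᵢ/dᵢ) from the volume fraction vᵢ at each diameter dᵢ. Take the rate with the lowest value, checking that the 90th-percentile diameter is also acceptable. At that rate, test cycle lengths from 1 to 5 minutes and keep the shortest on the plateau.

If no root can be spared, use four 4-minute cycles at 10 per second. Support for that default is narrow, so verify it against neighboring rates on separate loads when possible, and recheck after changing material, load or vial.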